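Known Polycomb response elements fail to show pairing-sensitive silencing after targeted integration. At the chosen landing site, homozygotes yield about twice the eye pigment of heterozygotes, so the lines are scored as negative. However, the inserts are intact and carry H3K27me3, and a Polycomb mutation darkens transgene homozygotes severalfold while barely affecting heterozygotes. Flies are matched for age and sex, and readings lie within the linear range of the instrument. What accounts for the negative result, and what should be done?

The elements are almost certainly silencing, and the scoring is at fault. At some landing sites, mini-white alone gives homozygotes well over twice the pigment of heterozygotes, so silencing may only bring the ratio back to two. The excess may reflect activation by pairing or pigment rising nonlinearly with expression. The selective darkening of homozygotes by a Polycomb mutation reveals the hidden repression.

The same reporter should be measured at the same site and orientation, with the element excised or replaced by a neutral spacer. Each line's heterozygote to homozygote ratio is then divided by the control's, and a score clearly above one indicates pairing-sensitive silencing. The control should also respond little to the Polycomb mutation. If it darkens equally, the site itself is repressed.

If homozygotes must be visibly paler than heterozygotes, or the site proves repressed, the constructs should be moved to another site, tested first with the empty reporter.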